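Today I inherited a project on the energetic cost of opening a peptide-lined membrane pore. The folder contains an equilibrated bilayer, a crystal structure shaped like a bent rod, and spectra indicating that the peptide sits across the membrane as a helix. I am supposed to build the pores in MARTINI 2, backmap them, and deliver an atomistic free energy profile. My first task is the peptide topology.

Which state should my topology describe? It has to be the one in the pore, so I will label every residue helical. If I copied the crystal's turn, peptides could jam in U shapes, stay that way after backmapping, and cost me tens of kJ/mol without any visible drift. A real kink can return once the atomistic peptide is unrestrained. Since others have had mixed outcomes, I will count spanning and folded peptides at both stages and, if time allows, run a hinged version for comparison.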